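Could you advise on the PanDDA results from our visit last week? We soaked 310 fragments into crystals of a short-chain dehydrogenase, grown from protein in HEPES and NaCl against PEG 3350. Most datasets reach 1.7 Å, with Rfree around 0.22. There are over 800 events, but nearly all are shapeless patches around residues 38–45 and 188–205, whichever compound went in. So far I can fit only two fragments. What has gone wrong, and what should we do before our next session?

Most likely those two loops are mobile because the cofactor is missing, as you mention no added NAD or NADP. They then vary between crystals, and PanDDA reports departures from an average that mixes the states. Residues 188–205 probably form the substrate binding loop, which is often mobile in this family, and 38–45 may border the cofactor's adenosine. Good resolution and Rfree do not rule out such local disorder.

First, compare maps at the cofactor site. It may be empty, or partly occupied by cofactor carried through purification. An A260/A280 ratio well above 0.6 would support carryover, although nucleic acid also raises it. Then plot the events against unit cell, plate, soak time and harvesting order, and inspect any DMSO controls. Grouping by cell or handling points to dehydration or solvent effects.

Before the next visit, cocrystallise with saturating cofactor, starting around 5 mM, and keep it in the soaks. It often orders the loops and completes the substrate pocket, and a thermal shift assay will help you choose which form to use. You lose little, since fragments in the cofactor site tend to be unselective. Prepare uniformly apo protein only if you need that site, and expect the false events to persist. Seed from one stock, standardise DMSO concentration and soak time, and collect about 40 solvent controls, plus your two hits. Run PanDDA on these to check that the loops have settled before committing the library.

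Meanwhile, reanalysis may uncover more hits. Group the datasets with cluster4x and run PanDDA on each group, aiming for at least 30 datasets apiece and refining a matching ground state model. Exclude your two hits from the ground state calculation. Inspect compact events first, including those beside the loops, since that is also the likely active site. If the variation is continuous, try PanDDA 2, which selects similar comparison datasets for each crystal.

If the maps become clean but hits stay scarce, check whether packing blocks the pocket. Try longer or stronger soaks if it is open, and look for another crystal form if it is blocked.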